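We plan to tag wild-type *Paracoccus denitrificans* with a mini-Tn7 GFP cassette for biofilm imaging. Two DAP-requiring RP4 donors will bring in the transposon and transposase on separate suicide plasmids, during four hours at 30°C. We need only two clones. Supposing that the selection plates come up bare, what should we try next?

Notice that you are taking a method to a new host, and that it depends on two temporary components coinciding. Recovery from such methods can drop below detection even when nothing is missing or broken. Bare plates might therefore persuade you to abandon a usable insertion site.

In a related alphaproteobacterium, wild-type *Rhodobacter sphaeroides*, your three-strain mating can yield nothing, yet a fourth strain carrying a conjugal helper plasmid recovers integrants. Nobody knows why, since the donors already encode transfer functions. For *Paracoccus* this is only a lead, so test it by mating with and without a DAP-requiring pEVS104 helper, preferably on your first attempt.

Adjust washed cultures to OD600 3, and mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Select without DAP, including the concentrated remainder, and count viable recipients. If the helper works here, integrants per recipient should rise.

Your fallback is to establish a pBBR1 plasmid constitutively expressing tnsABCD in the recipient before mating in the transposon. This helps substantially in *R. sphaeroides*, though the evidence goes no further. Afterwards, grow integrants without selection and patch for loss of that plasmid.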